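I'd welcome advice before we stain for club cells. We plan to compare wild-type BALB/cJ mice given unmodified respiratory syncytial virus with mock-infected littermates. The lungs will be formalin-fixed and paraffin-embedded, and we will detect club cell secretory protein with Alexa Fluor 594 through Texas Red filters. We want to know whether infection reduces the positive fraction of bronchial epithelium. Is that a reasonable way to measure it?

A rushed assessment might discount some of your red area as light from a viral reporter, and would then understate real staining. That concern belongs to lungs containing mKate2, which keeps its fluorescence through formalin and paraffin and appears in the same channel as Alexa Fluor 594. In such tissue, reporter cells can inflate the measurement, and the stain should move to another channel.

Your mice are wild type and your virus is unmodified, so neither supplies a fluorescent protein. There is no reporter area to add, and the Texas Red channel is available for your antibody.

Stain both groups together. Include your normal controls without primary antibody from infected and mock-infected lungs, since injury can change autofluorescence. Choose an exposure that avoids saturation, set a threshold above the control background, and hold both constant across the slides. Outline the bronchial epithelium, divide its positive area by its total area, and compare the groups using one value per mouse. Go ahead with Alexa Fluor 594.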